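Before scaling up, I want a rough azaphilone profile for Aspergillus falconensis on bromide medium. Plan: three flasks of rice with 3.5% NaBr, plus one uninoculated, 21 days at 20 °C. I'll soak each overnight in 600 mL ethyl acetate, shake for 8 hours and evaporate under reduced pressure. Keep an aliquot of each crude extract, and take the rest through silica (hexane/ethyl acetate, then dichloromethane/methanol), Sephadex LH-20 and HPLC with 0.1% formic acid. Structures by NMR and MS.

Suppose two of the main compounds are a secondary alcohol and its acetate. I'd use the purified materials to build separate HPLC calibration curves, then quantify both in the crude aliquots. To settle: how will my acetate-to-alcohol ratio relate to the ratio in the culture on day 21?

My ratio should be a good approximation of the culture's on day 21. Both compounds should extract well into ethyl acetate, separate curves correct for their different detector responses, and measuring crude aliquots avoids unequal purification losses.

Could the solvent itself make the acetate? Transesterifying a secondary alcohol is very slow without strong acid, base or a suitable enzyme, and I have only about a day at room temperature. A fungal lipase would have to accept this bulky alcohol and work efficiently in a wet solvent soak, which is unlikely to shift a rough profile. Fungi also routinely acetylate their own metabolites. I'll report the mean ratio and range across the three flasks.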